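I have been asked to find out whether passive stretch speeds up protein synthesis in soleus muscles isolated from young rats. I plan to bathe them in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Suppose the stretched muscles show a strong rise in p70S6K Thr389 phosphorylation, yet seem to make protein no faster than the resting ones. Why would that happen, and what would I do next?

That split is known in extensor digitorum longus (EDL) from young male mice, 60 to 90 minutes into intermittent 15% stretch. In this supplemented buffer, mTOR signaling rises and synthesis does not detectably follow. In high-glucose DMEM, both rise. So a good blot would not entitle me to trust my bath, or to say that stretch cannot raise synthesis.

Nobody knows the cause. The buffer might lack something that DMEM provides, which is untested, or a real rise might be lost in noise or batch variation. Since the pattern is established only in that mouse setup, I need to confirm the response in rat soleus myself.

I will start with several rats, stretching one soleus from each and resting its partner in the same medium. Some pairs will go into my buffer and the others into high-glucose DMEM. All baths will be held at 37 °C, gassed with 95% O₂ and 5% CO₂, and replaced every 30 minutes.

I will add ³H-phenylalanine for the last 30 minutes of a 90-minute session, keeping total phenylalanine and tracer equal in the two media so that labeling is comparable. Then I will rinse and homogenize the muscles, precipitate the protein, wash out the free label, and count the radioactivity per milligram of protein. Each stretched muscle gets compared with its own resting partner.

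If incorporation clearly rises in buffer, I can keep the buffer. If neither medium gives a rise, the pilot settles nothing, and I will go over the stretch, tissue viability, labeling and number of animals. A clear rise in DMEM alone would give me a working medium, though it would neither explain the difference nor exclude a rise in buffer that a small pilot missed. In that case, I will move the study into DMEM and redo my signaling controls there.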